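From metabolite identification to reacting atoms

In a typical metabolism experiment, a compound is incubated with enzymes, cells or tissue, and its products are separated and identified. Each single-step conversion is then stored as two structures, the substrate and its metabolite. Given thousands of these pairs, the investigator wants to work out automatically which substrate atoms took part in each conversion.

Usually one takes any atom mapper and marks changed bonds, overlooking that these records are unbalanced. Hydroxylation turns n oxygens into n + 1, so one has no recorded source. Assigning an existing carbonyl oxygen to that position implies a bond broke elsewhere, creating a false site. Maximum common substructure (MCS) alignment preserves the shared skeleton and leaves the newcomer unmatched. Therefore, align by MCS and label the newcomer's attachment point.

Such borrowing probably explains why RXNMapper trails substantially, although LocalMapper rivals MCS. The explanation remains unquantified, so check partly correct labels for borrowed atoms.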